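Why can't resampling catch a spurious seasonal switch in plankton feeding? The prediction comes from matching environmental RNA to a reference database, and gaps in that reference probably pass for unexpressed genes. Every resample inherits the same gaps, whereas a different database can erase the switch.

I take from this that extra repetition is no test of the lens through which all the data pass.

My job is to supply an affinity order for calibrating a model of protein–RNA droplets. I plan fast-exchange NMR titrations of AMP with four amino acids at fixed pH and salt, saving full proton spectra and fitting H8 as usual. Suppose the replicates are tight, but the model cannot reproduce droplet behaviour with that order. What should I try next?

All my replicates would pass through H8, as all those reads pass through one database. Another proton can give a Kd different enough to swap two amino acids, for reasons nobody has established. I might therefore rebuild a sound model around an insecure ranking.

I'll go back to the spectra and fit H2 and the resolved sugar protons individually. I shouldn't treat every dissent as equally serious, since in these titrations extreme values often come from tiny or nearly linear shifts. If those are the only outliers, I'll rank on a shared Kd and record the spread. If large, saturating shifts disagree, I'll keep their apparent constants separate.

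Then I'll withhold each proton in turn and retain only the orders that persist. Pooling lacks validation for this kind of binding, so I'll check the decisive pair by another technique before changing the model.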